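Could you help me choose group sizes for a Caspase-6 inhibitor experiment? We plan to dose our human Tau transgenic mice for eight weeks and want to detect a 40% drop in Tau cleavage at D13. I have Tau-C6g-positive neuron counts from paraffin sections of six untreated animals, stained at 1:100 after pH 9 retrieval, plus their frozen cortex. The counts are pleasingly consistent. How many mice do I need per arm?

Hold off on the power calculation. Tau-C6g stains paraffin-embedded mouse brain even without its epitope, so an effective inhibitor might leave those counts unchanged. First run your frozen cortex on a denaturing western beside wild-type lysate, intact recombinant human Tau and a cleaved standard (200 ng Tau, 330 ng active Caspase-6, 37°C, one and four hours). Size the experiment around a Tau-sized band only if it appears in your mice and the standard but neither negative control. If your mice show none, cleavage remains possible, since this antibody can miss cleaved brain Tau, but you lack a usable endpoint.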